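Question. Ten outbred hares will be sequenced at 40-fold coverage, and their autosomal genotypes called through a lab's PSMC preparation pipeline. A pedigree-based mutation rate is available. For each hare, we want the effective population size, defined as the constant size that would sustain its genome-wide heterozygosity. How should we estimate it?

Model answer. Missed heterozygotes are the obvious concern, but 40-fold coverage makes them rare. A subtler issue is whether an imposed structure could pass its errors to the estimate. Assuming that a rat starts each meal empty, for instance, exaggerates how satisfying small meals are. PSMC's time intervals probably do something similar: merging or splitting the first can inflate a recent size, so each genome needs the least spiky of its unsplit and two split runs.

That artifact requires sizes fitted to separate periods, however, and the quantity defined here involves no division of time. Use the ordinary calculation. Divide heterozygous sites by callable sites to obtain H, and report H/(4μ), where μ is the mutation rate per site per generation.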